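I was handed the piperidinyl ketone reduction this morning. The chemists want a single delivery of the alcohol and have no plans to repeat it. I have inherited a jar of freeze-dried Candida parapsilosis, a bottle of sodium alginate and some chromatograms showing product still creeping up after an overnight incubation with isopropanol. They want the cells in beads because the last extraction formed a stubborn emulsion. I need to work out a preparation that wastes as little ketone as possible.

My reflex is to reach for calcium chloride, but that could leave ketone unconverted. The gelling ion influences the reaction, and with this yeast, fresh zinc beads can push a slow substrate much further. Calcium earns its place over many cycles, since zinc beads may keep only about a tenth of their activity after half a dozen uses. I need one use, so zinc goes first.

Will a night in zinc chloride ruin the catalyst? The advantage can appear even after that cure, and with amine-bearing ketones too. I may hardly need living cells, because the carbonyl reductase can recycle its own NADH from isopropanol. It is a zinc enzyme, so perhaps the metal supports it, or perhaps the gel is more permeable. Neither explanation has been tested.

I'll dissolve 0.8 g sodium alginate in 40 mL water at 50 °C, cool it, add 4 g dried cells in 20 mL water, and stir for an hour. Then I'll divide the slurry between two chilled baths, one of zinc chloride and one of calcium chloride, each 2% w/v, dripping to get 1.5–2 mm beads. Both lots get 12 hours of curing and three washes in 50 mM Tris at pH 7.5.

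Each flask will hold 0.3 g beads per mL of 25 mM Tris at pH 7.0, plus 10 mM ketone and 4% v/v isopropanol, shaking at 30 °C. A third flask gets free cells with identical biomass and ketone concentration, or I won't know what entrapment itself contributes. I'll sample at 2, 4, 8 and 24 hours.

I'm tempted to practise on a cheap, fast ketone, but both gels would probably finish level. Since the case for zinc rests on one strain and an unoptimized recipe, I want conversion and enantiomeric excess on our own compound before committing the rest.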